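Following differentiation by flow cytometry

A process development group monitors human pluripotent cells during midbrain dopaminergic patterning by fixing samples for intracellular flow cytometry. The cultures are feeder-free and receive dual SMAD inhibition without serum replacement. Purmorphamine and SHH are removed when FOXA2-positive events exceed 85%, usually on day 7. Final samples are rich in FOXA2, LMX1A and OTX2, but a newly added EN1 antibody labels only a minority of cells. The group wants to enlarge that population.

Such profiles arise because the markers appear at different times. FOXA2, LMX1A and OTX2 fill their gates before midbrain identity is complete, while EN1 can still benefit from Hedgehog stimulation. A withdrawal rule based on FOXA2 may therefore end treatment too soon. Continuing purmorphamine can enlarge the EN1 population substantially with little change in the other three, and adjusting FGF8 alone may not make up the difference.

First, establish a baseline. On day 0, supply 100 nM LDN193189, 10 µM SB431542 and about 0.8 µM CHIR99021 in Neurobasal with B27. Titrate CHIR until OTX2 transcripts dip modestly without GBX2 induction. Add 2 µM purmorphamine and 100 ng/mL SHH on day 1, since an earlier start can reduce LMX1A. Remove SB431542 on day 5, add 100 ng/mL FGF8b from day 9, and raise CHIR to 7 µM from day 11. Maintain purmorphamine, SHH, FGF8b and CHIR through day 16.

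Next, run parallel cultures that differ only in losing purmorphamine on day 7. Harvest both conditions together, because EN1 keeps rising with time, and perform at least three differentiations.

Measure EN1/LMX1A double-positive events among all intact single cells, without first gating on FOXA2. Select the duration that reliably maximizes this fraction while preserving FOXA2 and OTX2. Bulk qPCR is no substitute, as extra transcript may come from cells that were already positive.

Then exclude anterior hindbrain, which also expresses EN1, by confirming OTX2 co-expression and low GBX2 and KROX20. Optimize harvest day and the CHIR boost separately, and verify after maturation that TH-positive neurons retain EN1 and FOXA2.

The duration effect has limited support and an untested mechanism, so the local comparison should decide. The gain may differ without SHH, FGF8b or the CHIR boost, and may be small where an early WNT boost already gives high EN1.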